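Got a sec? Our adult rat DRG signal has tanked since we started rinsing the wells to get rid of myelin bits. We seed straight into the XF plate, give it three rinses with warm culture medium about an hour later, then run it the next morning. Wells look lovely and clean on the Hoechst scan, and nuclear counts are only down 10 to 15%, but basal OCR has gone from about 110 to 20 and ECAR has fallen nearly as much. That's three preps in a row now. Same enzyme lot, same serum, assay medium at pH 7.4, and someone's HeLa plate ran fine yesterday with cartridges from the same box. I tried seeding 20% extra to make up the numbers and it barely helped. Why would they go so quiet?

You're most likely rinsing off the neurons. After an hour, adult DRG neurons are barely attached, while glia and fibroblasts stick quickly. Neurons supply only about a tenth of the nuclei, but they're much larger and can account for most of both OCR and ECAR in overnight cultures, so losing them could wipe out your signal while hardly changing the Hoechst count. Extra neurons would just wash away too.

To check, look for large, round, phase-bright cell bodies in the wells before and after rinsing, and in the saved rinses. Beta-III-tubulin staining will confirm it.

Next prep, remove the myelin before plating. Layer the suspension over 15% BSA, spin at about 300 g for 10 minutes with the brake low, and remove the myelin band and supernatant before resuspending the pellet. Seed by neuron count onto poly-D-lysine and laminin, then leave them overnight. Change into assay medium gently, always leaving some liquid behind. Include a few wells with and without your three rinses for comparison, left uncoated because coating may hold the neurons on. If the rinsed wells lose their neurons but keep the other cells, they also estimate your non-neuronal signal. If that's too small to explain the effect you're studying, there's no need to purify.

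If the neurons turn out to be present after rinsing, they may have been damaged by shear or brief drying, which a live/dead stain should show and the same changes should fix. If the cushion costs too many cells, go back to your unrinsed protocol, since a little myelin is usually tolerable overnight.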